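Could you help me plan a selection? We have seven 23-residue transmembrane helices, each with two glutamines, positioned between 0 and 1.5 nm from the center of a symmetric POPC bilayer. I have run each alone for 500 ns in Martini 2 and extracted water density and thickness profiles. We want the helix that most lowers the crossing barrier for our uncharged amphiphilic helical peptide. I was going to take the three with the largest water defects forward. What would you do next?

I would measure lipid tail depletion before choosing. Your glutamines span a range of depths, and the largest water defects will probably come from the intermediate ones. Pairs near the center generally help more, because they reduce tail density in the core even though little water follows them. Both of your profiles can miss that benefit.

1. Bring each simulation to a microsecond or longer, and run replicas. Include a fully hydrophobic helix in the same POPC system as your baseline. Remove designs that fail to stay transmembrane.

2. Make the key measurement, T. Center a cylinder of radius 2.0 nm on the helix, extending 0.5 nm to either side of the midplane, and average the number of tail beads inside it.

3. Obtain W by averaging water beads in a cylinder of radius 2.5 nm, extending 2.0 nm to either side. Examine the leaflets individually wherever the glutamines are off center.

4. Graph dry disruption, T(baseline) − T(design), and wet disruption, W(design) − W(baseline), against glutamine depth. Compare the gaps with replica errors, as a few percent may be all that separates the counts.

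5. Choose the three with the most dry disruption, letting water decide between similar ones. Keep a central design even if it has hardly any water defect, and go deeper when the data cannot decide.

6. Calculate crossing barriers for those three and for the wettest helix. With your single peptide, you can economize by comparing the free energy of its transmembrane state relative to its adsorbed state, which tracks the barrier linearly.

Please keep that last step, because this is not a validated score and results elsewhere have been mixed. Its support comes from a narrow set of Martini 2 conditions, with fixed helices and weakened protein–protein attraction. The counts also ignore direct attraction between helix and peptide, so take extra care if glutamine spacing or aromatic content varies.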